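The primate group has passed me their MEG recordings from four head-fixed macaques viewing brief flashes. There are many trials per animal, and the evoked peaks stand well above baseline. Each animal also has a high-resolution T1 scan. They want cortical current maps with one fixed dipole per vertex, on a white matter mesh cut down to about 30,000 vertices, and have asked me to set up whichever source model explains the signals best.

My first impulse is to repair the normals after decimation. In human cortex, though, restoring or patch-averaging white normals changes them by about 10°, under the roughly 15° that MEG can discern, so it shouldn't improve the evidence. Link vectors from white to pial surface change them by about 25°, and that is where fit tends to improve. Links are my main candidate. Those figures rest on limited human evidence with one inversion algorithm, so I must check them for macaques.

1. I'll reconstruct both surfaces with one-to-one vertex correspondence and inspect the segmentation. If it is unreliable, I'll consider loose orientation constraints.

2. I'll decimate the white mesh by deleting vertices, retain exactly those survivors in the pial mesh, and copy the faces. This step needs the most care, since separate decimations would link unrelated points.

3. I'll place a source at each white position w, give it direction (p − w)/‖p − w‖ using the paired pial position p, and compute fresh lead fields. Decimated normals will be my baseline.

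4. With all vectors signed outward, I'll measure each candidate b against baseline a using atan2(‖a × b‖, a · b). Including the refined normals here is cheap and shows whether they move as little in this species.

5. To find our own detection limit, I'll simulate patches at our SNR and invert with directions rotated in increments of about 7°. The limit is where free energy drops 3 below the true model's. Matching SNR matters more than matching co-registration error. Candidates whose mean angle is below the limit promise little, and with noisy enough data all will tie.

6. I'll invert each animal's real average under every candidate with an empirical Bayesian beamformer and subtract the baseline free energy, counting differences above 3 and below −3 separately. Random-effects family inference can compare orientation methods, and location surfaces if I also try pial sources, although four animals won't support much generalization.

Finally, I'll compare peak positions, which may shift by millimeters or more. I'll describe the winner as the best-fitting model, since none of this measures the columns themselves.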